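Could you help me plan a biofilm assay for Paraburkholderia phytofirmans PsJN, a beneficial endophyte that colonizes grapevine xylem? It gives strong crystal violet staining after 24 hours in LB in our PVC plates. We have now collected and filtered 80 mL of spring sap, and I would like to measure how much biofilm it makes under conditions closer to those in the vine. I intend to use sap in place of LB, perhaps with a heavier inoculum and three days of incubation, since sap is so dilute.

Test the surface before adding cells or time. A xylem bacterium that forms plenty of biofilm in LB can leave very little on bare PVC or glass in sap, probably because the cellulose-rich vessel wall is missing. Your plan could give a false negative even if the cells grow.

Use glass-bottomed wells coated with carboxymethyl cellulose (CMC), anchored by dopamine. This can raise coverage in sap roughly sixfold.

1. Dissolve sodium CMC at 10 mg/mL in 0.1 M MES, pH 5.5, and add one-third volume of ethanol. Activate for 15 minutes with one molar equivalent of DMTMM. Add 0.7 equivalents of dopamine hydrochloride and stir for one day in darkness at room temperature.

2. Dialyze for two days against 1% NaCl and three against water. Freeze-dry and store at −20°C. Check against dopamine standards at 280 nm, expecting about 2.5 groups per 100 glucose units.

3. Prepare 5, 10 and 20 mg/mL solutions in water, adding 20 µL of 1 M NaOH per mL. Cover the well bottoms overnight at 37°C and rinse three times. Leave some wells bare.

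4. Confirm the coating by Calcofluor White fluorescence.

5. Inoculate every surface at OD600 0.1, in both sap and LB, for 24 hours at 28°C. Measure growth to separate starvation from poor attachment. Give each combination a cell-free blank, because CMC may bind crystal violet.

6. Remove the cultures, stain with 1% crystal violet for 25 minutes, and wash three times. Image at least ten fields per condition and divide stained area by total area. Repeat with independent cultures, then choose the coating that best separates cultures from blanks.

7. For absorbance, elute in 200 µL of 95% ethanol, read at 590 nm, subtract matched blanks, and check agreement with your images.

The evidence is thin and covers neither PsJN nor coated PVC, so let your own comparison decide. If PsJN already attaches well in sap, you may not need the coating.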